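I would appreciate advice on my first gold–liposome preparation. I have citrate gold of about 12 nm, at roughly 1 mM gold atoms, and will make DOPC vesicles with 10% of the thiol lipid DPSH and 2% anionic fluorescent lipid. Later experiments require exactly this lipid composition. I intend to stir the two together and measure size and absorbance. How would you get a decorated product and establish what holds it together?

Stirring alone will leave the gold free, because your negative membrane repels it. The vesicles need to be positive when they meet it. Including 25% cationic DOTAP by mass achieves that, but your fixed composition calls for temporary acidification.

1. Add 1 M HCl to vesicles at 9 mg/mL until their zeta potential turns positive. Do not acidify the gold separately, since this acidity, about pH 2.3, aggregates it without vesicles.
2. Add 100 µL of vesicles per 220 µL of gold, in 50 µL portions 3 min apart.
3. Stir for 2 h, then dialyze overnight at 6 °C against 1 L of 10 mM Tris.
4. Look for a Z-average about 15–45 nm above bare vesicles, polydispersity close to 0.2 or below, and no free-gold peak. Support for this route comes mostly from light scattering, so confirm a plasmon red shift too.

Sulfur probably anchors the gold, although acid might cause sticking without it. Take the acid route, and carry thiol-free vesicles through every step before claiming a covalent bond.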